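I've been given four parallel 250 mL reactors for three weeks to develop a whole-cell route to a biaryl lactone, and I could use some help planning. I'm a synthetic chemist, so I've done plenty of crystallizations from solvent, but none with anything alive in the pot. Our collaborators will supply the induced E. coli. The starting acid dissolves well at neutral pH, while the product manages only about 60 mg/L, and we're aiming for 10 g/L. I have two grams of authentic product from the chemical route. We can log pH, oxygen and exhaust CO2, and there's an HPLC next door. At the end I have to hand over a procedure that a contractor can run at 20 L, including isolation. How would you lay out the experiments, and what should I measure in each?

I would aim for a substrate-fed reaction in which the product crystallizes as it forms, initially unseeded. At 10 g/L over 99% will be solid, so the main risks are cell lifetime and separating crystals from cells.

First, spend two days on vial tests. Check lactone stability at pH 6 to 8, screen substrate at 0.5 to 10 g/L for inhibition, and find a recrystallization solvent. Validate the assay by spiking broth with product, diluting twentyfold in DMSO or acetonitrile, and spinning out the cells. Reserve half a gram for standards and the rest for seed and isolation trials.

In week one, start with 150 mL at 30 °C, pH 7, OD600 around 20 and oxygen above 30%, with a slow glucose feed for cofactor regeneration. Compare unseeded, seeded, doubled cell loading and 25 °C. In the seeded reactor, add milled seed at 1 to 2% of expected product, once the liquid is saturated, and subtract it from yields. Seeding limits supersaturation but can make a broth clog the filter, perhaps by spreading growth over many small particles. Your lactone may behave differently, so judge it against the unseeded run by filtration time and recovery.

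In week two, compare three substrate feed rates against a repeat of the best run, feeding the acid as its sodium salt. Every two to four hours, measure total and dissolved product, substrate, glucose and, if possible, acetate, and inspect the crystals microscopically. Dissolved product may overshoot before it nucleates, and respiration may dip and recover unaided within hours. A lasting fall in CO2 with rising oxygen suggests starving or failing cells, whereas steady respiration with accumulating substrate points to enzyme limitation. If solid coats the cells or oils out, try seed, then an organic overlay or adsorbent resin.

Practise isolation on every batch while it is fresh, since days of cold storage can impair filtration. Try a 16 to 40 µm sinter, which passes cells. Large crystals can also be settled away from the cells, filtered and washed. For fines, centrifuge everything, extract the pellet with acetone or ethyl acetate, clarify and crystallize.

Use week three for three replicates, including a fresh cell batch, and one run at the lower oxygen level and longer harvest hold that 20 L might bring. Give the contractor feed rates per gram of cells, oxygen demand, a cell activity test, seed specification if used, endpoint, maximum hold time, filtration time at a stated cake depth, and a cell inactivation step.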